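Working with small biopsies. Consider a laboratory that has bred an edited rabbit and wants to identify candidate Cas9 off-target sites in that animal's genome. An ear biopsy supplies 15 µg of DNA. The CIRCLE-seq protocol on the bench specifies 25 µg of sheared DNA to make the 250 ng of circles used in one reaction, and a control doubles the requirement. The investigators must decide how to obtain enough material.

A second biopsy looks unavoidable, but the stated input reflects a recovery of about 1% after sonication. Enzymatic fragmentation can raise this to several percent, bringing a single biopsy within reach. The reason is unproven, but may lie in the fragment ends. Because both ends must take an adapter, halving ligation efficiency quarters the yield, and a size trace will not reveal the damage.

Begin with a trial on 3.5 to 4 µg. Exclude EDTA, which inhibits fragmentation enzymes, and digest to a mean of 300 bp, setting the time beforehand on spare DNA extracted in the same way. Carry the fragments through the normal adapter ligation, exonuclease selection, circularization and removal of linear DNA. Measure the circles, then calculate:

Required input = (250 ng × number of reactions) × (trial input mass ÷ trial circle mass).

Count controls among the reactions, and take more tissue only when the answer exceeds the supply.

The trial matters because experience with this substitution is limited, and laboratories whose sonication works well will gain less. Whether it alters the sensitivity of site detection is unknown.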